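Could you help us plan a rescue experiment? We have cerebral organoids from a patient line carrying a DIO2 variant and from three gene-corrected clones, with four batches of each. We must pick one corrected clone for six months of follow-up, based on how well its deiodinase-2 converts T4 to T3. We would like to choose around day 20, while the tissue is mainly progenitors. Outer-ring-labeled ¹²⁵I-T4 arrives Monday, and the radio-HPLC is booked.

The usual approach is to label live cultures overnight and analyze their medium, but that could make every clone look inactive. T3 must escape both the cells and deiodinase-3 to register, and such young organoids may release nothing measurable. Intracellular retention is one unconfirmed explanation.

Base your choice on sonicates.

1. Harvest several pools per batch on exactly day 20, since a few days' difference could masquerade as rescue.
2. Sonicate in ice-cold 0.1 M phosphate containing 1 mM EDTA and 0.25 M sucrose, and measure protein.
3. Assemble 200 µL reactions containing 50–100 µg protein, 20 mM dithiothreitol, 2 nM T4 and 100,000 cpm freshly purified tracer. Shield the product from deiodinase-3 with 10 nM unlabeled T3.
4. Pilot 1–3 hours at 37°C with tissue-free blanks, keeping your fastest clone linear and below 20% substrate use.
5. Extract whole reactions with 400 µL cold methanol for HPLC.
6. Compute 2 × net T3 count fraction × pmol T4 ÷ (mg × hours), then average pools within each batch.

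Compare clones with the patient line using those batch means. An increase supports restored enzyme capacity, without establishing T3 production in living cells.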